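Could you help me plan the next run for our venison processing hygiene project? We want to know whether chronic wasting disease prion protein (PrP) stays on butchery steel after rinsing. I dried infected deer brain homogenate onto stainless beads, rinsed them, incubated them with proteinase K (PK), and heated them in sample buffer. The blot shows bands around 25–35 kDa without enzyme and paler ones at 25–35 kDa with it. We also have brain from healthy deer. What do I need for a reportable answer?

The telling detail is that you added PK before taking the protein off the steel. Under those conditions, resistant PrP can lose intensity while keeping its original mobility. The 6–8 kDa decrease familiar from tissue testing may never appear, and waiting for it could make you miss contamination. Your pale bands may be a true positive, but only matched healthy-deer beads can separate that from incomplete digestion.

Make those beads alongside a fresh infected batch, with the same drying and rinsing. Include both liquid homogenates, and divide all four materials into enzyme and no-enzyme tubes. Try 25 µg/mL PK at 37°C for 30 minutes, with enough shaking to stop the beads settling. Pipette reducing sample buffer into the whole digest so that you lose no detached fragments. After 10 minutes at 95°C, load supernatant representing the same bead mass in each bead lane, still treating it as infectious. Use a core antibody that recognizes deer PrP, and examine everything from about 19 to 35 kDa.

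Read the healthy-deer beads first. They must give a convincing signal without PK and none with it, which shows that steel does not simply protect all PrP. If bands remain, adjust the PK concentration until they vanish. Next, confirm that healthy homogenate clears, infected homogenate yields its smaller core, and undigested infected beads show PrP. With those checks passed, report any PrP left on digested infected beads as resistant, even at 25–35 kDa.

Support for this pattern is limited to one mouse-adapted strain, so let your controls establish how deer material behaves. For independent evidence, put beads directly into a real-time quaking-induced conversion assay, at the highest load that keeps healthy-deer beads negative. Should a rinse eventually give you an empty lane, you would still need a bioassay to say that infectivity is gone.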